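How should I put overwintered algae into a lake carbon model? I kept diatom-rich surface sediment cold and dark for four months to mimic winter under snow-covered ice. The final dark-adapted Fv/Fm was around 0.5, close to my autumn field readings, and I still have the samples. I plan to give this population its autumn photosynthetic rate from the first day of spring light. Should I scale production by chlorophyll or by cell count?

Either scaling assumes that the cells are photosynthesising, which you haven't yet established. After prolonged darkness, residual photosystem II can give that ratio while electron transport is undetectable, so your model could greatly overestimate early production.

First run a rapid light curve, with nine 20-second steps reaching saturation for fresh material. Multiply each irradiance by 0.5 and by the yield, (Fm′ − F)/Fm′, to get relative electron transport. If none is measurable, don't assign autumn rates, and follow recovery under favourable conditions for a week or more. Your present data show only persistent variable fluorescence.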